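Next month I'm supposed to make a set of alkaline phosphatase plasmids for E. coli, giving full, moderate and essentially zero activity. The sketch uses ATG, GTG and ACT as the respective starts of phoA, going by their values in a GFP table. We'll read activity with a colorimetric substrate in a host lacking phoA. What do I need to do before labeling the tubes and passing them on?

A set labeled straight from the table could have a "zero" that makes more enzyme than its "moderate." In DH5α, ACT is silent in plasmid-borne GFP but stronger than both GTG and TTG in RFP built with different parts. Copying the upstream parts wouldn't protect me, since CAA goes from silent in GFP to above GTG in lacZ with those held identical. My labels have to come from phoA.

First I'll look for in-frame ATG, GTG or TTG within about ten codons of the start, in both directions. Then I'll build ATG, TTG, GTG, CAA and TAA versions, plus the proposed ACT. I'll assay three sequenced clones apiece at one growth phase, expressing activity per unit of cell density as a fraction of ATG. Appreciable activity from TAA or CAA would make me suspect initiation at another site.

If the table holds up and the three planned versions hit their levels, I'll hand them over. If not, I'll make the start NNN and pick clones by phosphatase activity.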